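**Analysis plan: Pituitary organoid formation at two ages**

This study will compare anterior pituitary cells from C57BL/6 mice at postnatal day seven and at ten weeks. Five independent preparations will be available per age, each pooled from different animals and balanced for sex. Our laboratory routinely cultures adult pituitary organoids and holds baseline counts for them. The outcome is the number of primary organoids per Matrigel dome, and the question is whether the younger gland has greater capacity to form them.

**Rationale.** Our routine medium was optimized for adults and is expected to restrain neonatal outgrowth. Using it alone would favor a finding of no age effect. We will therefore culture every preparation in both routine and reduced medium, creating four conditions.

**Media.** Reduced medium will consist of our supplemented serum-free DMEM/F12 with RSPO1, EGF, SB202190 and cholera toxin at current concentrations. It will lack FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide. We will not add IL-6, whose benefit concerns long-term expansion.

**Measurements.** An aliquot of each suspension will be stained to determine its SOX2-positive fraction. Domes will receive 10,000 cells each, share a feeding schedule and be counted on one fixed day before passage. Replicate domes will be averaged within each preparation and medium.

**Comparisons.** The primary contrast will be neonatal versus adult yield in reduced medium. The same contrast in routine medium will be secondary. A mixed model will include age, medium and their interaction, with a random effect for preparation. We will report organoids per cell seeded and organoids ÷ (10,000 × SOX2-positive fraction). The second measure should give a smaller age ratio because stem cells are several times more common in pups.

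**Validity checks.** We expect reduced medium to increase neonatal yield greatly and leave adult yield about the same. Both changes will be shown with confidence intervals, as any adult loss would inflate the primary ratio. Staining must show organoids positive for SOX2 and negative for pituitary hormones.

**Contingency and limits.** The recipe has not been widely validated. If the expected pattern is absent, we will withdraw each factor in turn, record increases and decreases relative to routine medium, and test the combination of required factors in both groups. Fold differences will be described as approximate and specific to the medium, and we will not attribute suppression to any single ingredient.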